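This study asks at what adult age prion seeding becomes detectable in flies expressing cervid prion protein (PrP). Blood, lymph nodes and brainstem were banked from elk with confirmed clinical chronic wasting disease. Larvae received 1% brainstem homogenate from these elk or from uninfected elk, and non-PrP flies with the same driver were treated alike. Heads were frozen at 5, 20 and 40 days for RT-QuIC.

A hasty report could mistake leftover inoculum in young flies for newly formed seeds. We will therefore read each PrP group against non-PrP flies of the same age and exposure.

RT-QuIC will be the primary endpoint. It gives false negatives when flies have been fed blood or blood fractions, which can impair climbing and survival without producing detectable seeding. These larvae ate concentrated brainstem homogenate, and infected brain does produce seeding in PrP flies. There is no reason to replace the endpoint with a behavioural one.

We will run replicate wells from each head pool, with the fluorescence threshold, run length and required number of positive wells fixed beforehand. The rearing vial will be the biological replicate. Every plate will carry known positive seed, unseeded reactions and heads from flies fed uninfected brainstem, and plates with failed controls will be repeated.

We will report the proportion of positive pools at each age. Onset will be the earliest sampled age at which exposed PrP flies meet the criterion while their controls do not.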